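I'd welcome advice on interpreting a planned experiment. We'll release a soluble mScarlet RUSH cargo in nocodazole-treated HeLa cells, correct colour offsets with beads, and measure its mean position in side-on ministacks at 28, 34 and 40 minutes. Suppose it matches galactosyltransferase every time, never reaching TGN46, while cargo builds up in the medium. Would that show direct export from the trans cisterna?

Most people would first question channel alignment, but your bead correction deals with that.

I'd think harder about using a mean for a population that could have two peaks. Contributions from opposite ends counterbalance, leaving no sign of either. Electrophysiologists run into this when a neuron fires twice per stimulus cycle, half a cycle apart: its timing is precise, yet its averaged locking score is near zero.

Your two peaks would lie in the cis cisterna, probably sustained by continuing ER export, and the trans-Golgi network (TGN). Their mean could land on galactosyltransferase, and you would place the exit too early.

So that plateau wouldn't establish direct export, because cargo may already be building up in the TGN. This hasn't held in every lab, which makes it worth testing directly. Continue to 60 minutes or beyond, until the ER has drained, and watch for movement onto TGN46. Fix a 34-minute sample for immunogold electron microscopy and plot the percentage of gold per compartment from more than 15 stacks. Distinct cis and TGN peaks would expose the mixture. Finally, insert a site for furin, a chiefly TGN protease, placed to give a clear size shift, and blot cells and medium for cleavage of the secreted form. Until those results are in, report cis-to-trans progression, with TGN passage likely but untested.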